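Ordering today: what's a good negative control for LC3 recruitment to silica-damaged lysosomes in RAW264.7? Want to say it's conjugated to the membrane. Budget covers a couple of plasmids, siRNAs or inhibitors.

Order GFP-LC3B G120A and matching wild-type GFP-LC3B. The mutant lacks the glycine that is joined to lipid, so wild-type rings around silica with diffuse G120A support conjugation. RAW264.7 cells transfect poorly, so choose lentiviral or retroviral versions if you can and make low-expressing stable pools.

1. Treat both lines with your usual silica dose, or start at 50 to 100 µg/mL for 2 to 4 hours, alongside untreated wells.
2. Compare cells of similar brightness, scoring the fraction of silica-containing, LAMP1-positive compartments with LC3 rings. Galectin-3 staining will show whether damage is comparable.
3. Blot endogenous LC3 on a 15% gel with 0.2 µm PVDF. A rise in LC3-II supports the imaging.

If money remains, add mouse Atg7 siRNA and a non-targeting control (25 to 50 nM for 48 to 72 hours) to test endogenous LC3, though partial knockdown often leaves substantial lipidation. An ATG7 inhibitor is the better buy if delivery is poor. To say recruitment requires conjugation, check that neither reporter forms rings once LC3-II is gone, since endogenous lipidated LC3 might otherwise outcompete G120A. Skip wortmannin and 3-MA as negative controls, since conjugation directly onto lysosomes doesn't need VPS34.

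G120A won't tell you whether LC3 is on the lysosome itself or a surrounding autophagosome. If that matters, spend the remainder on a SopF plasmid instead, which blocks the direct V-ATPase route while sparing canonical autophagy.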